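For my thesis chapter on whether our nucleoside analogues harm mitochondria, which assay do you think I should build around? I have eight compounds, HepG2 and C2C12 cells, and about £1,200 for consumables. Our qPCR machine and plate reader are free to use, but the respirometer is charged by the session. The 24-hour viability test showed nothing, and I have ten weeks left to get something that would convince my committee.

Build it around mitochondrial DNA copy number by qPCR. Nucleoside analogues often inhibit polymerase gamma, and depletion takes days to weeks, so your negative 24-hour result is unsurprising.

- Treat HepG2 cells for 14 days, sampling on days 7 and 14. Replace drug every two to three days and keep them dividing, since growth drives depletion. Avoid added uridine, which can mask toxicity.
- Start at 1, 10 and 100 µM, solubility permitting, with three independent experiments. Include vehicle, zalcitabine at 1 and 10 µM as the positive control, and lamivudine at 10 µM as a low-toxicity comparator.
- Measure MT-ND1 against a nuclear gene such as B2M, using 2 to 5 ng of total DNA in 10 µL SYBR reactions. Choose validated primers that avoid nuclear copies of mitochondrial genes.
- Record cell counts and medium lactate at each harvest to connect depletion with function.

Copy number can miss inhibition of mitochondrial RNA polymerase, so if any compounds are ribonucleoside analogues, measure mitochondrial transcripts by RT-qPCR from the start. Treat that RNA with DNase, because these genes have no introns.

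Spend two weeks validating primers and zalcitabine, four on overlapping HepG2 runs, and two confirming the best two or three compounds in C2C12 myoblasts with mouse primers. That leaves two for repeats and writing. I'd allow roughly £550 for extraction and qPCR, £300 for culture and controls, £150 for lactate and £200 for respirometry, depending on local prices. Extraction columns will eat the budget, so freeze every pellet and process the day 14 top doses first.

Save the respirometer for a session or two on pretreated hits. It becomes the better main assay only if lactate rises while mitochondrial DNA and RNA stay normal. If sessions cost too much, compare viability in glucose and galactose media instead.

Dose-dependent depletion before cell loss, backed by a functional change, should convince your committee. A negative result is also defensible if zalcitabine works alongside it.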